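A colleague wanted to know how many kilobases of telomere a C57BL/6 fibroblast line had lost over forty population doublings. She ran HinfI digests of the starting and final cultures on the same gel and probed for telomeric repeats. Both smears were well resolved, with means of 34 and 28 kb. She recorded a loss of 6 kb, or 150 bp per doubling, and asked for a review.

Her calculation stands. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, which must be removed when someone wants an absolute repeat length or a comparison with human cells. She is measuring a difference within one line, so the same subtelomeric contribution appears in both means and cancels. Subtracting it from each would still leave 6 kb. She should report the loss and rate as calculated, with uncertainty from replicates, and label the two means as terminal restriction fragment lengths. No calibration series is needed.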